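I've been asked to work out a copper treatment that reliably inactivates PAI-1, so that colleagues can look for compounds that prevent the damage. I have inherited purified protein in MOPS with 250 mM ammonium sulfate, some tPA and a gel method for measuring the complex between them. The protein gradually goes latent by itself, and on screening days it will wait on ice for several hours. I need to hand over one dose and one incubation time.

Above all, I must bring ammonium sulfate down to about 100 mM just before adding copper. Leaving it at 250 mM is tempting because it preserves the protein, but it also moves the 30-minute copper midpoint from around 150 µM to beyond 1000 µM. I would be chasing damage that my own buffer suppresses.

So the hours on ice stay in high salt, and the challenge gets 4 µM protein in 50 mM MOPS, 100 mM ammonium sulfate, pH 7.4. A token dilution won't reach that, and I must count salt arriving with test compounds.

I'll cover 5–1000 µM CuSO₄, with pH corrected, for 30 minutes at 37 °C, then add equimolar tPA. My denominator will be the background-subtracted complex band from a copper-free tube warmed alongside, since that should lose about a quarter of its activity anyway. I'll interpolate the target fraction against log copper.

The expected midpoints are only starting guesses, and I can't assume sensitivity fully returns on dilution. I'll pilot both buffers, then confirm my dose after the full wait on ice, at the screening protein concentration.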